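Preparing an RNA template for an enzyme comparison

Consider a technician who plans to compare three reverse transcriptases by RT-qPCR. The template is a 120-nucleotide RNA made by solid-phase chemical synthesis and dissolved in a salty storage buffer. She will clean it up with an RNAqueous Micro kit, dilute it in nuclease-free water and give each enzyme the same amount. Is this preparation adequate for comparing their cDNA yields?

Clean up the RNA as planned and go straight to the comparison. Use binding conditions suited to a short RNA, wash the filter, elute, and measure the recovered concentration before making dilutions.

The same kit calls for more care when it is used to extract RNA from biological material. Cells release their chromosomes along with their transcripts, and RNAqueous preparations from one or two zebrafish embryos still contain genomic DNA after the supplied DNase treatment. Because PCR can amplify that DNA along with cDNA, such work benefits from RNeasy Plus Micro or an additional digest, and from testing for a multicopy genomic repeat.

Here the template was assembled chemically, with neither cells nor a DNA template involved. There is no genome to carry over, so another digest would have nothing to remove and a repeat assay nothing to find.

Make one dilution series and divide it among the three enzymes. Run replicate reactions with the usual water blank, carry equal fractions into qPCR, and compare the quantification cycles at each input.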